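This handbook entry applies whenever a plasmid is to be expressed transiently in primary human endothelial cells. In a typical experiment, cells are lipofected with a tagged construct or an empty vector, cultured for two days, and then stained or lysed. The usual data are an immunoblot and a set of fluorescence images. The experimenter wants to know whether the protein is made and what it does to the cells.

A quick reading would blame a faint band on poor delivery or a faulty construct, when the cells' own DNA sensing is probably suppressing expression through TBK1/IKKε.

1. Seed 40,000 cells per well in a 24-well plate, aiming for 80–90% confluence overnight in complete medium.
2. Dilute 100 ng DNA (2.5 µg per million cells) with 0.2 µL P3000, and separately 0.75 µL Lipofectamine 3000, each in 50 µL Opti-MEM. Combine for ten minutes. Higher DNA doses do not help consistently.
3. Add 5 µM MRT67307 right before the complexes to block those kinases. Expect around four- to fivefold more protein. Do not add BX795 as well, which lowers expression.
4. Rinse within four hours to limit toxicity, and **restore 5 µM MRT67307**, because four hours of inhibition is ineffective.
5. Withdraw the drug at 24 hours and assay at 48, since continued treatment adds nothing.
6. Include identically treated vector controls and a drug-free transfection to separate drug effects from protein effects. Recovery after washout is unproven, so verify it or change methods when studying inflammation, autophagy or metabolism.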